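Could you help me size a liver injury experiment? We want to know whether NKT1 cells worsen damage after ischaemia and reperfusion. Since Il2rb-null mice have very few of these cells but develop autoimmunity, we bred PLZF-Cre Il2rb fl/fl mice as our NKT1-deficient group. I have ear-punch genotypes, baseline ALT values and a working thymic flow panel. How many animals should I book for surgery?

Most people would start with a power calculation, but these mice probably have normal NKT1 numbers. PLZF-Cre excises Il2rb late and incompletely, and leftover CD122 persists while cells mature. Unchanged injury would then say nothing about needing NKT1 cells.

Before booking, count thymic and liver NKT1 cells against littermates. At stages 0 to 3, measure excision and the CD122 remaining on deleted cells: (deleted − background) / (stage-matched control − background), using fluorescence intensities. Expect depletion only if most cells lose CD122 before needing it. Otherwise, validate another model, then calculate group sizes.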